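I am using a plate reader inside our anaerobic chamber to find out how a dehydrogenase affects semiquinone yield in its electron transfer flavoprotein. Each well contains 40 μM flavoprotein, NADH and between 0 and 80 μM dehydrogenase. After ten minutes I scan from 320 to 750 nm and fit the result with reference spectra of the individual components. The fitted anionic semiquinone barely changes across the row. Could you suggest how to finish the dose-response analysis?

Base that curve on radical counts from electron paramagnetic resonance (EPR). A bound partner can weaken the semiquinone's absorbance while raising its yield. Your fit handles NADH consumption and hydroquinone formation, but it reads weaker absorbance as less radical, and that bias can grow along the row as more complex forms.

1. Titrate the flavoprotein anaerobically with dithionite until its 377 nm peak is maximal.

2. Add dehydrogenase at your working concentrations, with no further reductant. Compare each scan with the dilution-corrected sum of the separate spectra. Time the change by stopped flow, since a plate reader is too slow. A rapid drop without partner reduction suggests binding, provided EPR shows no radical loss.

3. Convert the drop to a concentration error with ΔA/(Δε × path length). For a semiquinone-minus-oxidized Δε of 6 mM⁻¹ cm⁻¹ and a 0.5 cm liquid depth, losing 0.015 hides 5 μM.

4. Freeze semiquinone standards covering 5–80 μM. Record EPR spectra under identical, nonsaturating conditions and plot double integrals against concentration. This assumes one radical per protein, so use an independent spin standard if conversion is incomplete.

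5. Freeze matched ten-minute reactions without dehydrogenase and at each dose, and quantify them. This is the decisive measurement. Include resting protein for background, and exclude signals much narrower than the expected 13–15 G.

6. Cross-check by following the hydroquinone–NAD⁺ charge-transfer band near 650 nm. If every protein first forms that complex and each decay gives two semiquinones, radical concentration equals 2 × fractional decay × protein concentration. Other electron acceptors alter this balance.

Report the EPR values as yields, since endpoints give no rates. The evidence for this optical effect comes from one protein pair, so establish its size and direction in yours. If mixed and summed spectra agree for the relevant redox states, keep your existing fit.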